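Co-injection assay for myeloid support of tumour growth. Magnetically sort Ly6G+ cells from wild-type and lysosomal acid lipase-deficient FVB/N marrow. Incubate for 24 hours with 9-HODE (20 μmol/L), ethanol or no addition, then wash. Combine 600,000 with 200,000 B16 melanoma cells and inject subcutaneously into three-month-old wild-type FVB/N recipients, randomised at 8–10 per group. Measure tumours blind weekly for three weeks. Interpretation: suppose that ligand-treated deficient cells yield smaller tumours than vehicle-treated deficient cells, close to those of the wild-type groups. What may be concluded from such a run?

The informative comparison is between deficient cells given 9-HODE and those given ethanol. The untreated arm checks the solvent, and the wild-type arms show whether the ligand acts similarly on normal cells. Washing makes direct drug exposure of the melanoma or host unlikely to explain the result.

B16 comes from C57BL/6 mice, so FVB/N recipients will mount a rejection response. Could that produce the difference? It would have to act unequally for a reason unrelated to treatment, yet every group receives the same tumour dose in the same randomised host strain, and the Ly6G+ cells match the host. If deficient cells shield the graft from immunity and the ligand removes that protection, this is itself a loss of myeloid support, which is what the assay measures.

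Provided the difference exceeds the variation between mice, the run shows that ex vivo 9-HODE treatment reduces the ability of lipase-deficient Ly6G+ cells to support B16 growth in this model, bringing it close to the wild-type level.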